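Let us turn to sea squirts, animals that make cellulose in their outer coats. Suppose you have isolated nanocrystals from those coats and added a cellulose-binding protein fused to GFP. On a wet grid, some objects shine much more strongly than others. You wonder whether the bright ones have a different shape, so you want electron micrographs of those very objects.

Most people would simply dry that grid and carry it next door. But evaporation pulls crystals into new positions and heaps, so your map no longer applies. Dry it before mapping, and the GFP fades. Instead, start by suspending the crystals in 1% gelatin, warmed to 45 °C for fifteen minutes and cooled. Deposit, blot, capture the fluorescence promptly, and let the grid dry for electron microscopy. Gelatin holds crystals apart and still, glowing and unobscured. The modest evidence concerns bacterial cellulose, so make sure your constellations of spots survive the trip.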